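# Transient absorption shows a picosecond step in nitrobenzene that photoelectron imaging misses

When mapping excited-state relaxation by time-resolved photoelectron imaging, you might expect a probe that detects the low-lying singlets to detect the triplets too. A predicted intermediate that leaves no signal is then assumed to empty faster than it fills. Yet nitrobenzene pumped at 267 nm shows a transient absorption step of about 6 ps in hexane and 4 ps in isopropanol. Gas-phase photoelectron imaging shows no counterpart, even when the pump and a 9.3 eV multiphoton probe together reach about 4 eV above the ionization threshold.

This comparison changes phase as well as technique, although a similar timescale in gas-phase electron diffraction argues against a purely solvent effect. Whether the discrepancy extends beyond nitroaromatics isn't established.

During the step, absorption at 340–475 nm decays while absorption at 575–750 nm rises at a matching rate. Calculations support assigning this to population passing from T2 to T1. T2 may be invisible because it preferentially ionizes to a cation state beyond the probe's reach. Ionization favors cation states formed by removing one electron without rearranging the others, so a triplet with no low-lying singlet counterpart could need extra energy. Alternatively, T2 could empty very quickly, and the step could be cooling or structural relaxation within T1, leaving no hidden state to find.

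Either way, add broadband transient absorption at the same pump wavelength before calling a missing step too fast to see. In nitrobenzene, a 340–750 nm probe reveals the extra component at about 10 mM in both solvents. Use an alkane and an alcohol, and do not transfer solution lifetimes to isolated molecules. Nitrobenzene's slowest component lasts over a nanosecond in hexane, about 350 ps in isopropanol and about 100 ps in the gas phase. Photoelectron imaging remains appropriate for following the femtosecond singlet dynamics.

Then let the absorption spectra guide your next move. If there is no extra component, keep fast decay as a plausible explanation. If bands shift or narrow, fit a cooling model first. If an extra decay and rise match while band shapes stay fixed, favor a missed intermediate and calculate its ionization channels. If those lie beyond your probe's reach, the first thing to try is a higher-energy probe, such as extreme ultraviolet, looking at high binding energies. In 2-nitrophenol, where a multiphoton probe also misses a picosecond step, this approach reveals picosecond dynamics, though at a different pump wavelength. That it recovers nitrobenzene's missing step isn't established, so seek that probe only when both the spectra and the calculation point to a hidden state.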